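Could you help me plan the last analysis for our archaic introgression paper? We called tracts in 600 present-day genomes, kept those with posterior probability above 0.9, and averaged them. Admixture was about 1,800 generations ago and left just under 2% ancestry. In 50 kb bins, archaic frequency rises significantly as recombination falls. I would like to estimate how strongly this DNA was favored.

First test whether that sign survives. Low recombination leaves longer, more detectable tracts, which alone could explain it. For ancestry this old and scarce, callers can agree poorly below several megabases, regardless of sample size.

Add two callers, other thresholds and mean posteriors. On a shared grid, take maximal overlap Haar wavelet coefficients and correlate them scale by scale, between maps first and with recombination second, jackknifing chromosomes. Claim selection only where all versions agree. Even then, doubt a negative fine-scale result, since callers can share this bias.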